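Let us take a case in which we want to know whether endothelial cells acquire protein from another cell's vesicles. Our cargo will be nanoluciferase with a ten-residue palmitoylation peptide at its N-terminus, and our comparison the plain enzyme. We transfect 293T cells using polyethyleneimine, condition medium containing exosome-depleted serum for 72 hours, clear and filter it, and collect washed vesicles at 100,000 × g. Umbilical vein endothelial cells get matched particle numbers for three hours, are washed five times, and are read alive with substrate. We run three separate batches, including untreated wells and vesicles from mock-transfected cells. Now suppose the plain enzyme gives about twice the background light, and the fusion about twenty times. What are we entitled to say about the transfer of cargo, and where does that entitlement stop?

One concern is that the lipidated peptide could inactivate nanoluciferase and conceal delivered enzyme. However, nanoluciferase generally tolerates terminal fusions, and twenty times background shows that this one works. Partial impairment would only understate its amount.

Carried-over plasmid and polyethyleneimine could instead make the recipients synthesise enzyme. Three hours leaves little time for uptake, nuclear entry and expression in these poorly transfectable cells, and the plain construct, with similar carryover, gives little light. This is unlikely to explain the difference.

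Location is the real limit. The substrate crosses membranes, so vesicles stuck to the surface or held in endosomes can glow, and five washes will not remove them all.

Provided mock vesicles read near background, the result supports acquisition of active donor-made protein from the vesicle preparation, with roughly nineteen times more net signal for the fusion. Better loading through membrane anchoring is the likeliest explanation, which luminescence per input particle would confirm. The entitlement stops at cell association: it does not establish more efficient vesicle uptake, cytosolic release or an exosomal origin. Internalisation would need imaging or surface stripping, and cytosolic delivery would need something like split-luciferase complementation in the recipients.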